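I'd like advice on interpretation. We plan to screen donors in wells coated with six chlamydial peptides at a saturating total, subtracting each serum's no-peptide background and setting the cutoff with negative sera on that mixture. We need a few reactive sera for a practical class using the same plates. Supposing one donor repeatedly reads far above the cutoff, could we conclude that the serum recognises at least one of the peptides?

Several components are sharing a fixed space here, which generally makes each look weaker than it would alone. Pooled peptides typically give less signal than a serum's best individual peptide, even in antigen excess, probably because fewer antibodies can attach by both arms. Moderate responses can disappear. The loss varies between labs, so anyone claiming sensitivity for a pool should check it against separate wells on the same sera.

To mislead you, though, that loss needs a conclusion resting on a low reading. Yours rests on a high one, judged against the mixture's own cutoff. Pooling may well reduce this donor's signal, but a reduction cannot create a positive. Conclude that the serum recognises at least one peptide, and use it for the class.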